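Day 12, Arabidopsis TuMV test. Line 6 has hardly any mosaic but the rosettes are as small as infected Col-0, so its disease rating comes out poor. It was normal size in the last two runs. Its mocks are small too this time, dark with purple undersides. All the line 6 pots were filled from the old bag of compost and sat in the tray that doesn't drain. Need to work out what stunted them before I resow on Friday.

Waterlogging in the undrained tray is the best bet, possibly made worse by the old compost. Small, dark, purple mocks point to stressed roots and poor nutrient uptake, and two normal runs argue against the transgene. The stunting can't be blamed on TuMV, so this run's line 6 rating shouldn't count.

- Waterlogged roots take up phosphate and nitrogen poorly. Knock out two mock pots today and compare them with healthy Col-0 mocks. Sodden, sour compost and sparse brown roots support this. The fix is a draining tray, with excess water poured off after 20 to 30 minutes.
- The old compost may be short of nutrients, which is likelier if the roots are white and the pots aren't sodden. Use a fresh bag. Draining the remaining mocks and feeding half would test this, though greener growth may take a week.
- The compost may instead have a salt or pH problem. Shake samples of old and fresh in five volumes of deionised water and compare them. A much higher conductivity, or a pH well outside 5.5 to 6.5, implicates the bag.

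Tray and compost are confounded, so you may not separate them by Friday, but changing both means you needn't wait. Sow everything in one fresh batch, randomise genotypes across draining trays, and allow about 12 inoculated plants and six mocks per line. If you want the cause settled, add a few line 6 and Col-0 pots in each combination of old or fresh compost and wet or drained tray. Should line 6 alone stay small in good conditions, go back to the earlier seed lot and check for a mix-up or an autoimmune phenotype, which cooler conditions can bring out.

Next time, score mosaic separately from size, and express rosette area relative to each line's own mocks. The weak mosaic is encouraging, but stressed, dark leaves can mask symptoms, so test young leaves by ELISA or RT-qPCR before discarding these plants.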